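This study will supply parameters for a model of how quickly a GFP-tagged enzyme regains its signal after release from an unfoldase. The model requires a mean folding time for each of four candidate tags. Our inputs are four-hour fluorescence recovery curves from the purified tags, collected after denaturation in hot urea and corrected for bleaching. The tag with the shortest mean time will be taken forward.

Recovery curves can include chromophore maturation without any deliberate reduction, typically 10–20% of GFP's signal at roughly 0.02 min⁻¹. So slow a component could dominate a mean time. We will therefore fit three exponentials, where supported, and compare the unconstrained slowest rate with each tag's reoxidation rate after denaturation with 5 mM dithionite. If they match, only the two faster phases will enter the mean folding time, (A1/k1 + A2/k2)/(A1 + A2), where A denotes amplitude and k denotes rate. Because this assignment is inferred, an oxygen-free run will check it.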